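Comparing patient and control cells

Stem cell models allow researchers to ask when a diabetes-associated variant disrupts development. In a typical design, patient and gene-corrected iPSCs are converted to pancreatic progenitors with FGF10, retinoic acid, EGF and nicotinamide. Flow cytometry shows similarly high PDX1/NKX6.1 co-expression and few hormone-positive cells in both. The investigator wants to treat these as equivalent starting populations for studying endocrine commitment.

Matching percentages do not establish equivalence. Without BMP blockade, either population may include double-positive cells with intestinal features, a warning of weak endocrine output. For each genotype, stain CDX2 alongside both markers and compute (PDX1+/NKX6.1+/CDX2+ cells) ÷ (all PDX1+/NKX6.1+ cells). If either value is high, test both lines with and without 50 ng/mL Noggin over stages 2–4, since its benefit is established in few backgrounds. Choose the shared protocol by C-peptide+/NKX6.1+ output. Reduced CDX2 alone cannot justify the choice, because short, early LDN193189 exposure can achieve that without producing more endocrine cells.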